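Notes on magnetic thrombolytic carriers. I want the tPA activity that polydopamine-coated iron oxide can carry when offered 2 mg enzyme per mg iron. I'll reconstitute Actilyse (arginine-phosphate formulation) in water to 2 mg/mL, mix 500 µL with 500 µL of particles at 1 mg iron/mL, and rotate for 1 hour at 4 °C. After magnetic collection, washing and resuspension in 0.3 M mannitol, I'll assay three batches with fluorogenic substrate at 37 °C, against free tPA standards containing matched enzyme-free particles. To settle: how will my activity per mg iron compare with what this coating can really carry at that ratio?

Follow a tPA molecule out of the vial. Actilyse at 2 mg/mL contains roughly 0.4 M arginine, so after mixing, the enzyme sits at about 15 µM in 0.2 M arginine with some polysorbate 80. It stays soluble and folded through the cold hour, but it approaches the polydopamine outnumbered by arginine more than ten thousand to one.

That matters because polydopamine captures protein through amines reacting with its quinones, and through aromatic and electrostatic contacts. Arginine can compete for all of these, and polysorbate further discourages adsorption. Most arginine amino groups are protonated at this pH, and a protein benefits from multiple contacts, so some tPA will bind. However, its lysines are even more protonated, and the excess is so large that substantial competition is likely. Loosely held enzyme then leaves in the washes.

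The survivors next lose their solubiliser in mannitol. Being attached largely protects them from precipitating, so I would expect little further loss if you assay promptly. Your particle-matched standards correct for quenching, but cannot reveal enzyme that never bound.

Your activity per mg iron will probably fall below what the coating can carry at that ratio, even if all three batches agree. The size of the shortfall needs a test. Exchange the tPA into a buffer without primary amines, such as concentrated HEPES near neutral pH, and check soluble protein and activity afterwards, since removing arginine can precipitate it. Then load at the same 2 mg per mg iron, alongside untreated Actilyse and exchanged enzyme with arginine added back.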